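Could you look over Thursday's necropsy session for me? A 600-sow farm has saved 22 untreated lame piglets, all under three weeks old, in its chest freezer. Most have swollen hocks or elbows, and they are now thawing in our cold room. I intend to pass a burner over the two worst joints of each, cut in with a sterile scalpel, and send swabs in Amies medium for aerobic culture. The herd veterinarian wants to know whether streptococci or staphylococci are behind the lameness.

Add 70% alcohol ahead of the burner. Brief heat can miss bacteria in the hair and creases of thawed skin, and these can hide streptococci or falsely implicate staphylococci. Clean each site, wet it with alcohol, let it dry, move the bottle and wipes away, and flame for 2–4 seconds before cutting.

This may roughly halve mixed cultures, though the evidence is limited. Plenty will remain, so begin each piglet with a normal-looking opposite joint. Track mixed growth in both groups, and be wary of blaming any species that is about equally common in each.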